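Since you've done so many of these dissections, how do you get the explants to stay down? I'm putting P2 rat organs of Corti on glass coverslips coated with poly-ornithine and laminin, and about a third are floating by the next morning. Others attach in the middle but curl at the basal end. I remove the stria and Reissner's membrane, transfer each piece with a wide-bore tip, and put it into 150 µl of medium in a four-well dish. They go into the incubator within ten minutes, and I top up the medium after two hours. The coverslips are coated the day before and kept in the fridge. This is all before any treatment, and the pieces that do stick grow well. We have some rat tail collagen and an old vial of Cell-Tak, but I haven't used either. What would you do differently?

I haven't done dissections myself, but my best bet is that too much liquid is letting the tissue lift before it grips. Put each piece hair cell side up, then draw off medium until the meniscus holds it flat under a thin film. Around 50 to 80 µl is a reasonable start on a 10 to 12 mm coverslip, but judge by eye. Keep the dish well humidified, with sterile water in the center. At two hours, add warm medium slowly down the wall, only enough to keep the tissue covered, and save the full top-up for morning.

Next I'd change the coating, since laminin supports growth well but isn't an instant glue. Try the collagen: mix roughly 3 mg/ml stock, 10x medium and 2% sodium carbonate at 9:1:1 on ice, spread 10 to 15 µl, and let it gel for 20 to 30 minutes. Rinse with medium and gently settle the tissue onto it. Cell-Tak is better if you need a thin layer for imaging. Use about 3.5 µg/cm² on clean glass, neutralizing with bicarbonate immediately before coating, then rinse after 20 minutes. An old vial may have lost activity, so test it on spare tissue.

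The basal curl is probably the tissue's own spring, or leftover spiral ligament. Trim the hook and any remaining ligament, or cut the strip into two shorter arcs, and touch down the edges with forceps away from the hair cells.

For the next litter, split ears between your current coating and collagen, both at low volume, and look before and after topping up. Pieces that lift during the addition need gentler or later feeding, while those already loose point to the coating or orientation. Position them promptly, because dragging a piece around can scrape the coating off.

If you still lose more than the odd one, use membrane inserts with medium underneath and just a film above, which largely prevents floating.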